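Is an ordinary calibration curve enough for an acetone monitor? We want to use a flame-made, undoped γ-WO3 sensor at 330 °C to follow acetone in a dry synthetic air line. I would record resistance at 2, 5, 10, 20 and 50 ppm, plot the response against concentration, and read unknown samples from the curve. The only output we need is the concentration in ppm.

Best answer: Yes, an ordinary curve is right for this job.

The calibration trouble with this material arises when someone combines resistance with work function and tries to establish a band-bending reference by varying dry oxygen. Those two quantities are related non-monotonically over 0–20 vol% O2, so there is no reference line. You are converting resistance to concentration in a fixed background, and nothing in that conversion relies on work function or band bending.

Let the sensor stabilize in your dry air and record R_air. Supply each standard until the resistance levels off, with a clean-air recovery between exposures. Calculate the response consistently, for example as S = R_air/R − 1, and fit a smooth curve of S against concentration. A power law is a common choice if it follows the standards.

Keep the temperature and flow the same for standards and samples, and repeat a mid-range standard periodically to catch drift. Then read your unknowns from the curve between 2 and 50 ppm, just as you proposed.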